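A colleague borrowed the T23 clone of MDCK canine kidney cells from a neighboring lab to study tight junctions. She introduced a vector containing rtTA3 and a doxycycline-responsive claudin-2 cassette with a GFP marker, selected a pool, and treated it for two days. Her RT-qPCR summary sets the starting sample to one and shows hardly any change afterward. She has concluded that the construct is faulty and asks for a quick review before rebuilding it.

Rebuilding is premature. T23 was engineered to express the Tet-Off activator tTA, which binds the same operators as rtTA3 but does so without doxycycline. Her gene may have been on throughout, driven first by tTA and then by rtTA3. Setting the starting value to one would conceal that. This explanation is inferred from the mechanism, and she should check it as follows.

1. She should obtain the line's full history, listing every introduced regulator and the promoter of any immortalizing gene. This matters most, because predicting from the vector alone can overstate induction by one to two orders of magnitude.

2. She should transfect the borrowed parental stock with a Tet-responsive reporter lacking rtTA. Strong signal that falls with doxycycline indicates active tTA. Any PCR for tTA also belongs on parental cells, since her vector's rtTA3 is closely related.

3. She should measure treated and untreated cultures at 0, 24 and 48 hours. ΔCt is transgene Ct minus reference Ct, and fold induction is 2^(untreated ΔCt − treated ΔCt). A ratio near one with abundant transcript and green untreated cells suggests continuous expression. Scarce transcript would instead suggest failed delivery or activation.

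4. She should compare parental growth with and without the drug. Where tTA drives immortalizing genes, doxycycline can alter proliferation by itself. MDCK was immortal before tTA was added, so that is less of a concern here.

5. If tTA is active, she should choose a design around her goal. For sustained expression, she can treat the vector as constitutive and compare several clones with identically selected GFP-only controls. For timed onset, she needs a cumate switch, transient transfection or MDCK cells without tTA. Tetracycline-free serum will not lower the baseline.

No sample should be labeled uninduced until its expression is shown to be a small fraction of the induced level.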